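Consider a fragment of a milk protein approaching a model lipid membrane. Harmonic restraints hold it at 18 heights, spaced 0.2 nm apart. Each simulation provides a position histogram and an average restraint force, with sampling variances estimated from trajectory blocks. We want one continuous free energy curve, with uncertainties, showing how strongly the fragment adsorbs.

Equating noise with sampling variance can produce a jagged curve and a wrong adsorption energy. To see why, write each bias-corrected histogram free energy as f(x) + b + s + m, where b is its window's offset, s is sampling error, and m is whatever the smooth model misses. Force-derived slopes likewise equal f′(x) + s′ + m′.

For independent contributions, the residual variance is Var(s) + Var(m). Longer runs shrink the first term without removing the second. Omitting m forces f to reproduce it, driving the learned length scale downward.

Each data type therefore needs an unknown total variance. A Gaussian process with kernel w² exp[−(x−x′)²/(2ℓ²)] and joint value and slope covariance K gives C = K + blockdiag(σf²I, σd²I).

Integrating out b, with window indicators H that vanish for slopes, leaves the precision P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Observation yᵢ then has leave-one-out residual (Py)ᵢ/Pᵢᵢ and variance 1/Pᵢᵢ, yielding the score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

Add broad log priors, sample the logarithms of ℓ, w, σf and σd together, and average the predictions, summing within-draw and between-draw covariances. Treating m as independent noise is a lightly tested approximation, so compare with weighted histograms wherever sampling is good.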